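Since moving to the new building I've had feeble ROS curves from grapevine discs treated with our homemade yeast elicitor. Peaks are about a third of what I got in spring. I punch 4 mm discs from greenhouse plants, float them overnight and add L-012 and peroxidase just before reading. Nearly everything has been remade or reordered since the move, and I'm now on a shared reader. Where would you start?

I'd start with the shared reader. Relative light units aren't comparable between instruments, so a threefold drop may mean nothing biologically. Compare your peak-to-mock ratio and peak timing with the spring data. If those and the replicate scatter are similar, you probably just have a different scale.

If the response really is weaker, I'd check these in order.

1. The settings or plates may differ. Use solid white plates, no emission filter, about one second of integration, and a suitable fixed gain and read height. Add elicitor at the reader so you don't miss the early rise.
2. The new elicitor may be less potent, since homemade yeast preparations vary considerably. Try 0.3, 1 and 3 times your usual dose, alongside any surviving spring stock.
3. The detection mix may be weaker. Check the buffer pH and the peroxidase activity, since units per milligram vary between lots. Make fresh L-012, protect it from light, and try another source of ultrapure water.
4. The vines may have changed since spring. Older leaves, heat, mildew and sprays can all alter the burst, so use the youngest fully expanded leaves from healthy, growing shoots.

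One plate will separate most of these. Run discs with mock, your elicitor doses and 1 µM flg22, plus disc-free wells with roughly 1, 10 and 100 µM fresh peroxide in your mix and, ideally, a colleague's working mix. Weaker standards in your mix implicate the reagents. A strong flg22 burst with a poor yeast response points to the elicitor, while good standards with both elicitors barely above mock point to the plants. If even the standards barely clear background in both mixes, try another reader.

If it's the plants, cut a few back and use the regrowth under supplemental light. Once things work, freeze single-use aliquots of one large elicitor batch as your reference.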